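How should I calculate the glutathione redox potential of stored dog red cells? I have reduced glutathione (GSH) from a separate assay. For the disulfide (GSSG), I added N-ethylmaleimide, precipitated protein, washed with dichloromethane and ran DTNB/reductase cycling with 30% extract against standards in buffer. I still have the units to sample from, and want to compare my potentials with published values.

Remeasure GSSG first. Dichloromethane carryover roughly halves reductase cycling, so your buffer standards probably make GSSG read twofold low. Since E = E°′ + (RT/2F) ln([GSSG]/[GSH]²), with molar concentrations, your potentials would be about 9 mV too negative.

Extract fresh supernatants three times with five volumes of 1-octanol, discarding the upper phase, and process standards identically. This retains around 95% of the rate without evaporation, whereas chloroform and ethyl acetate inhibit more than dichloromethane. Don't simply double the old values, because that factor has limited support. Confirm spike recovery, then calculate E.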